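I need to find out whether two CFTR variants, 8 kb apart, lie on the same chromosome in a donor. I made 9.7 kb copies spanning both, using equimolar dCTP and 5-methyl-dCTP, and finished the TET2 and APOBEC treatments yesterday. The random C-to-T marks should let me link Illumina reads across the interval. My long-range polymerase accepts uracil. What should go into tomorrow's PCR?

Put 5-methyl-dCTP into this reaction as well. Although your marks are already fixed, converted molecules near 10 kb may yield almost nothing with plain dNTPs. The methylated nucleotide can restore amplification, and it preserves the marks by pairing with G.

Make 50 µl containing 200 µM each of dATP, dGTP and dTTP, plus 100 µM each of dCTP and 5-methyl-dCTP. Extend at 65–68 °C for 10–15 minutes. That ratio is only a starting point, so include a plain-dNTP control. If the band is weak, adjust the methylated fraction before the extension temperature.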